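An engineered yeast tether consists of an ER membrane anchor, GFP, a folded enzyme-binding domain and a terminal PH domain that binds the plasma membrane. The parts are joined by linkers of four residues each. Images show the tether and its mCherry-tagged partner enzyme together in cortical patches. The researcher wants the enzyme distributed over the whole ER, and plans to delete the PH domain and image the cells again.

The observed pattern comes from two attachments. The membrane anchor confines the protein to the ER, and the PH domain holds it where the ER meets the plasma membrane. Removing the second should let it diffuse through the ER, provided that what remains is well behaved.

That condition can fail when a deletion leaves a long disordered tail hanging free. Ist2 without its cortical anchor mislocalizes and appears to aggregate, which is a reason to consider grafting its binding region elsewhere. Here, however, the joints are only four residues long and the cytosolic modules are folded. No long tail is released, so the planned deletion is the right design.

Cut at the domain boundary, and image the product beside the intact tether with an ER marker. Expect both cortical ER and a nuclear ring, and confirm that the enzyme follows. Results on freed tethers are mixed between labs, so let these routine images confirm the prediction. There is no reason to build a graft or a substitute anchor.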